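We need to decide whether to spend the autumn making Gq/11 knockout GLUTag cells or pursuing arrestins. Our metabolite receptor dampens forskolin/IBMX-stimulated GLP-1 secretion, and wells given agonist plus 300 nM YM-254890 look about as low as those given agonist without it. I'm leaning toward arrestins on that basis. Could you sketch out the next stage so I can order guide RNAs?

Hold the order, because Gq is still a candidate. Even 100 nM YM reduces forskolin/IBMX-stimulated output from GLUTag cells, so those low wells could conceal a rescue.

First repeat the comparison using 300 nM PMA, a phorbol ester whose response withstands YM. Test buffer, PMA and PMA with agonist, each with and without inhibitor, alongside receptor-free controls. Verify that PMA alone is unaffected and that agonist inhibition is measurable. If YM lessens the percentage inhibition, make the Gq/11 knockouts. If inhibition is unchanged while agonist-evoked calcium is blocked, exploring other pathways is justified.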